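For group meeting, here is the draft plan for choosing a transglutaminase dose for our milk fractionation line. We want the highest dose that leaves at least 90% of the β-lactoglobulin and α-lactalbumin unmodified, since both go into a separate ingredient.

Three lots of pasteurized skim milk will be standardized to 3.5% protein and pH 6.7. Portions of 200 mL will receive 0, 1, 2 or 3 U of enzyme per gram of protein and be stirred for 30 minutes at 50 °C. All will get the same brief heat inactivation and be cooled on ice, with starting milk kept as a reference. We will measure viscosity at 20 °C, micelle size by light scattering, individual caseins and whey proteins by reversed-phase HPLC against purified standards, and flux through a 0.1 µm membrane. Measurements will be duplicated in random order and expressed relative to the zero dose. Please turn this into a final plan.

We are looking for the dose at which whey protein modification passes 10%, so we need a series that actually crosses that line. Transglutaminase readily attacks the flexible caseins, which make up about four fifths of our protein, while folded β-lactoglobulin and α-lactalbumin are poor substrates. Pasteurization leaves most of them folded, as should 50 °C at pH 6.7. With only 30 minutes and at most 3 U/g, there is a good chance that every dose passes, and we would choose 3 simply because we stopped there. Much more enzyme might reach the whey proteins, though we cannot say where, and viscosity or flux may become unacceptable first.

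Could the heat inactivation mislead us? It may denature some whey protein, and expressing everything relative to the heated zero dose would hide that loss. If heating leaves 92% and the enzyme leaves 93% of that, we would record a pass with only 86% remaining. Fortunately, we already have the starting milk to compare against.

We also need to ask whether a whey peak still contains only whey protein once the enzyme has acted. Crosslinking creates new species with unknown retention times, and neither our standards nor our zero dose contains them. Casein outweighs each whey protein many times over, so a small share of its products eluting in the same place could fill the gap left by a 10% loss. That is only a possibility, but a flat peak would look the same either way. An apparent pass therefore needs support from a different separation principle, and a gel would move crosslinked caseins well above the whey monomers.

We will run the drafted series and add non-reducing SDS-PAGE, with densitometry calibrated in its linear range for both proteins. The zero dose will isolate the enzyme's effect, while starting milk will be the reference for our requirement. We will take the highest dose whose monomer bands convincingly retain 90% in every lot. If that is 3 U/g, we will call it the highest tested.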